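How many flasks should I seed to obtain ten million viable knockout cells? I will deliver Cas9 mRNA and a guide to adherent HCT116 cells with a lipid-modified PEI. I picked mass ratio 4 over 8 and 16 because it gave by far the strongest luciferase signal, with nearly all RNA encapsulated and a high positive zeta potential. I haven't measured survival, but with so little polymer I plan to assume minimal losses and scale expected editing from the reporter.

Both assumptions need checking before you count flasks. A low ratio that greatly outshines higher ones may be aggregated, even with complete binding and a charge above +40 mV. Aggregates probably deposit extra material on cells, so your brightest condition could also lose the most cells. A severalfold reporter advantage may bring only a modest editing gain.

Make all three ratios with the actual editing RNAs and measure their diameters after your normal complexation period. If ratio 4 is around a micron, also prepare it at pH 5.4 without changing its composition. Pilot these at one RNA dose with buffer and polymer controls. A fall in size together with restored viability supports aggregation as the cause.

Choose a dispersed, tolerated condition by measured knockout. Favor raising the ratio, since acidic mixing can cost substantial editing. The evidence here is limited, so use your pilot's values in this calculation:

Flasks = 10,000,000 ÷ (viable cells harvested per cm² × flask area in cm² × knockout fraction).

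Keep dose per area and medium depth constant when scaling.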